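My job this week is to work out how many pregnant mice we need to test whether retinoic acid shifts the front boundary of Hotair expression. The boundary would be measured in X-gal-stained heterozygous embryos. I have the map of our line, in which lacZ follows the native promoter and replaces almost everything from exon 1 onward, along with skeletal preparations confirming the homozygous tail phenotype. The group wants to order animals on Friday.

I probably will not have a blue boundary to measure. This near-complete Hotair design produces the tail phenotype yet fails to report, even with its promoter. Faithful staining belongs to the allele starting in exon 2, so our surer null is the poorer marker. Before calculating numbers, I will confirm the breakpoints and stain about five day 12.5 heterozygotes beside wild types and a proven lacZ line, checking the RNA in matched wild types. If ours stay blank despite detectable RNA and a blue control, I will budget for in situ hybridization instead.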